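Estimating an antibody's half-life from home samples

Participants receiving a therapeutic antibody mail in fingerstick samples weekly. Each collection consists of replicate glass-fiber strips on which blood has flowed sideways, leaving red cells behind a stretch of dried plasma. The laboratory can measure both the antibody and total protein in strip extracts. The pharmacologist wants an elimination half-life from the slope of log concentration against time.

Extract one piece spanning 5 to 20 mm past the red cells at every time point. The discarded first 5 mm can be almost twice as rich in recoverable protein as the gently declining remainder, so wandering cuts can distort the slope and hence the half-life.

Where proteins shift together among replicates, scale each strip's responses by the replicates' mean total protein divided by that strip's total. Preserve raw results, because scaling can hide real changes. Support for these distances is narrow, so check your device in successive 5 mm sections before fitting curves.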